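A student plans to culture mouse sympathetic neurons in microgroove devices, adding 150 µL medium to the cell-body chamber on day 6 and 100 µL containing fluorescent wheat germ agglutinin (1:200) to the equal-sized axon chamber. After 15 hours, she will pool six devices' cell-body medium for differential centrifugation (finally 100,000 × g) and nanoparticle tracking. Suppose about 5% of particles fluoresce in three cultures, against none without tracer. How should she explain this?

She should conclude that wheat germ agglutinin was taken up by distal axons, carried retrogradely to the cell bodies and released there in extracellular vesicles, which make up about 5% of the particles recovered.

The lectin binds glycoproteins and glycolipids on the axon surface and is endocytosed with them. Retrograde transport runs at roughly a micrometre per second, so 15 hours is ample for endosomes to cover a millimetre or two, deliver their cargo to multivesicular bodies and allow its secretion. The 100,000 × g spin collects small vesicles, and the absence of fluorescent particles without tracer rules out autofluorescence.

Could free tracer instead have diffused through the grooves and labelled vesicles on the other side? It would have had to move upstream. The chambers are the same size, so 150 µL stands higher than 100 µL and drives a steady flow from the cell bodies towards the axons. In grooves a few micrometres high and hundreds long, that flow easily outpaces the diffusion of a protein. Their resistance is also high enough that only a small part of the volume difference drains away overnight. Leakage by diffusion is therefore not a credible source of one labelled particle in twenty.

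The result, reproduced in three cultures, shows that material internalised by distal axons can be secreted in vesicles from the cell-body compartment.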